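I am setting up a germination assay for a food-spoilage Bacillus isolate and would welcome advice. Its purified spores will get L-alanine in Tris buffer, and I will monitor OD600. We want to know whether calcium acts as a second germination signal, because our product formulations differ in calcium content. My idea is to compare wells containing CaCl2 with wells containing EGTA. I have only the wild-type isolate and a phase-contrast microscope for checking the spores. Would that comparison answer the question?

Make your baseline ordinary buffer with nothing chelated, call it "no added calcium," and compare calcium additions with that. Chelation disrupts any process that uses trace calcium and also removes other metals, so a block would not identify a signal. In vitro, C. difficile 630∆erm spores in HEPES/NaCl germinate with taurocholate and glycine without added calcium, even when they lack their calcium dipicolinate store, yet just 2–10 µM EGTA inhibits them.

Test depletion in separate wells. Titrate EGTA, and if it inhibits, take the lowest dose that largely blocks germination. Compare no addition, EGTA, equimolar CaCl2, and both, confirming weak responses by time-lapse microscopy. Your wild-type spores will release their own calcium, so germination at baseline shows only that added calcium is dispensable.

Is this sure to work for your isolate? You can rely on the distinction between omitting calcium and removing it. The C. difficile block is not established for your organism, buffer or amino acid, so its dose range is only a starting point to try. Run your own titration, and judge the formulations against the unchelated baseline.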